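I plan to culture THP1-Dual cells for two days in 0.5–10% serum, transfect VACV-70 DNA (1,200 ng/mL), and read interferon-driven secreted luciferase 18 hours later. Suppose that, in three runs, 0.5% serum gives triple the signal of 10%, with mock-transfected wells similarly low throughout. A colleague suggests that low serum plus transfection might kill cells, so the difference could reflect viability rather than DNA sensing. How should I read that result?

Let's follow the signal from DNA to light. The DNA must enter cells, trigger sensing and drive production of luciferase, which is secreted into the medium we sample.

Where would death enter? Fewer living cells make less enzyme, so losses in low serum would shrink our difference. Lysis is unlikely to triple the signal, because most luciferase is already exported. Dying cells could release stimulatory DNA, but low mock signals argue against that. We would need death specific to DNA transfection to stimulate the survivors enough to outweigh the losses, which is a stretch. Meanwhile, 10% serum should yield more cells, again working against our result.

Serum could also act at either end of the chain, by reducing DNA delivery or altering the light reaction. If serum differs during transfection and collection, those effects could contribute. Equalising the medium at transfection would remove its direct effects.

We should read this as a real, roughly threefold greater reporter response to transfected DNA under low serum, with cell death an unlikely explanation. A viable cell count would refine the per-cell figure. To attribute the gain specifically to the sensor, we would also compare DNA uptake and the response to added interferon.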